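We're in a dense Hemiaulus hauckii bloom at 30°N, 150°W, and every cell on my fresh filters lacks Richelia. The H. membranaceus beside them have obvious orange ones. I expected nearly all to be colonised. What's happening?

Most likely the Richelia are there but your filters are hiding them. In H. hauckii blooms in this region they can fluoresce only red, like the host's chloroplasts, and optical interference from the membrane can make a fully colonised population look empty. Richelia in H. membranaceus stay orange, so they can't vouch for your zero. For now, record "no orange symbionts visible".

Take a gentle net tow and put live chains in seawater on a glass slide. Count 30 to 50 cells from many chains, then press the coverslip to crush them slightly and tease the contents apart, since intact cells often conceal their symbionts. Under epifluorescence with a long-pass emitter, at 400 to 1000×, look for short trichomes with a terminal heterocyst, whether red or orange. Score a negative only once the contents are dispersed, and tally unreadable cells separately. Phase contrast, DAPI or SYBR Green may help, as may green (about 530 to 560 nm) or orange excitation, but don't rely on new optics to rescue the filters. Treat H. membranaceus the same way to check your technique.

Keep the filters for host counts. Heterocysts per litre is hosts per litre × the fraction colonised × mean heterocysts per colonised host, assuming the tow represents your bottle depths.

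If crushed cells also look empty, consider two other explanations:

- Handling has damaged them, since H. hauckii is delicate. Repeat with gently concentrated cells, and keep any vacuum below about 100 mm Hg.
- The population really has few symbionts, perhaps because it is senescent or using another nitrogen source. Check chloroplast condition and nutrients, and sample the bloom edge and a second depth.

If that is inconclusive, pick and rinse several sets of 20 to 50 H. hauckii chains and freeze them for het-2 nifH qPCR, with the final rinse as a blank. Picking matters because H. membranaceus could account for a positive in bulk DNA.

Before leaving the bloom, also freeze 1 to 2 L collected on 10 µm filters for DNA, preserve cells in 1 to 2% paraformaldehyde for FISH or confocal work, and run a daylight ¹⁵N₂ incubation if you can.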